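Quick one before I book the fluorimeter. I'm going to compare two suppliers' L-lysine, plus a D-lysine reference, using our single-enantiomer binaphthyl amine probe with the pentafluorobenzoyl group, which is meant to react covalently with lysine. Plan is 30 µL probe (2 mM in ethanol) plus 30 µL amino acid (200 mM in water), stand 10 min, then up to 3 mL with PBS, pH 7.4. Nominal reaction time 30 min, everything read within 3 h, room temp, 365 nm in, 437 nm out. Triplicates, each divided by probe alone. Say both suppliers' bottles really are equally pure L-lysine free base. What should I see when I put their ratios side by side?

I start with what 437 nm reports: binaphthyl emission, altered by reaction with lysine and by the probe's surroundings. Both L samples supply the same enantiomer at 100-fold excess, so small weighing differences should have modest effects.

Could reading time separate them? The signal may still drift, but dilution lowers each reactant's concentration 50-fold, sharply slowing further bimolecular reaction. A false 10% difference between cuvettes read five minutes apart would need drift of about 2% per minute, which seems unlikely after that dilution. Reading the suppliers hours apart would be riskier, so I'd keep the concentrated incubation at exactly 10 minutes and alternate suppliers at matched ages.

What would I see without any covalent reaction? Free-base lysine makes the initial mixture alkaline and, at a final 2 mM, can raise ordinary PBS by roughly half a pH unit. That, or trace fluorescence from the lysine, could move the ratio away from one. But the pH shift is shared by both bottles, and equally pure material is unlikely to differ enough in background to rival 20 µM probe. A lysine-only blank would show any background, while a difference between D and L supports chiral recognition, since pH is the same for both.

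I'd expect the two suppliers' ratios to match within triplicate scatter, with D-lysine apart from them if the probe discriminates as intended. That agreement would be consistent with equal purity, though it wouldn't exclude a small D impurity. Go ahead and book the fluorimeter.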